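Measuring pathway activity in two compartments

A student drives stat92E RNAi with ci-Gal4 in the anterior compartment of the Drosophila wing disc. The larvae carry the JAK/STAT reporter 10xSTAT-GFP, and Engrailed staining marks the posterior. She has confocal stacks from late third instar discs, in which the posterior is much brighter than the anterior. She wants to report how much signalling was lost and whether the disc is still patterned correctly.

Dividing anterior by posterior fluorescence would exaggerate the loss, because both have changed. JAK/STAT restricts expression of its own secreted ligand, Unpaired (Upd). Cells depleted of Stat92E or the receptor Domeless (Dome) make extra Upd, to which only their neighbours can respond. Posterior signalling therefore rises above normal, sometimes enough to turn prospective notum into wing.

1. Choose the inhibitor by what happens to the ligand. This decision matters most. For local inhibition, use dominant-negative Dome, which lacks the intracellular domain and traps Upd. Its block may be milder, but it avoids the neighbour activation caused by RNAi.

2. Image separate, stage-matched driver-only discs with identical settings. After subtracting background, divide experimental anterior by control anterior, and experimental posterior by control posterior. With RNAi, expect values below one and above one, respectively.

3. Follow upd by in situ hybridization from early to late third instar. Broad distal expression normally resolves into five hinge spots, so look for stronger, unresolved expression in the depleted region. Independently, check whether stat92E mutant clones retain upd in the pouch.

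4. Score the posterior for reduced mirror, a notum marker, and ectopic Nubbin, a wing marker.

5. Test ligand dependence by comparing dome RNAi with and without dominant-negative Dome. Use a hairpin against the deleted intracellular region so that the trap is spared. Ectopic wings should disappear if escaping Upd causes them.

Do not use posterior inhibition as a symmetrical control. Posterior cells need JAK/STAT to offset Engrailed's effects on survival and cycling, and their compartment shrinks severely without it.

The size and range of the posterior increase are not established, so measure them in your own discs. Repression of upd by Stat92E may also be indirect. In another tissue, check that inhibition raises ligand expression before expecting this outcome.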